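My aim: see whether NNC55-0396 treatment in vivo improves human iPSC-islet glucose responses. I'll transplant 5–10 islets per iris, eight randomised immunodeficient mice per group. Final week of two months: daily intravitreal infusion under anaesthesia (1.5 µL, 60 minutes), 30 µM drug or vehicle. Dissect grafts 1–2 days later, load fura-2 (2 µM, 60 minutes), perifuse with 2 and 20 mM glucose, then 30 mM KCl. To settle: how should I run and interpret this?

I picture a graft cell, vascularised after seven weeks on the iris, meeting a daily drug pulse. Each infusion delivers 45 pmol into roughly 10 µL of ocular fluid, giving a few micromolar before clearance and tissue binding. That is around the range for partial T-type calcium channel block, so exposure is plausible, although a negative result would not exclude underdosing. Anaesthesia and infusion pressure are shared with the vehicle group.

Is the cell still blocked when measured? NNC55-0396 is lipophilic and washes out slowly, but aqueous humour turns over within hours, and the graft has one to two days of blood perfusion followed by drug-free loading. Some retention is possible, but I would expect it to reduce calcium entry more readily than create a glucose-specific rise. Acutely treating a few spare vehicle grafts would show whether block alone mimics any benefit.

Next the cell loses its circulation and spends an hour in dye. A large graft's core may become hypoxic, but fura-2 mainly reports the better-oxygenated outer cells. With prompt dissection and oxygenated buffer, I would expect these to remain responsive, and changes built up over a week should outlast the preparation.

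I would go ahead, matching the interval since dosing between groups. Trim away iris, load in low glucose, allow about 20 minutes for washing and de-esterification, and image graft-only regions at 37°C. Record roughly 10 minutes at 2 mM glucose, 20–30 minutes at 20 mM, recovery at 2 mM, and finally KCl. Compare basal ratio, glucose-evoked rise and oscillations per mouse. A quiet baseline and stronger reversible glucose response, with similar KCl responses, would support improved glucose-dependent calcium signalling. If both responses change together, I would suspect altered calcium entry or cell health more generally. Claiming better insulin release would require measuring secretion.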